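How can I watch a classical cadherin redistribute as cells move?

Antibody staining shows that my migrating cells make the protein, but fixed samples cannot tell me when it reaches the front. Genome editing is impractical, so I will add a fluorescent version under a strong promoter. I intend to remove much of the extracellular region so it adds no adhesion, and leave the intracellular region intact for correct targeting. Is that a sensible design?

Best answer: The intact intracellular region is what catches my eye. An abundant cadherin that binds catenins but cannot adhere has the architecture of a dominant negative. It probably draws catenins away from the native protein, and cells can look healthy and polarized while going nowhere. Overexpressing the full-length protein can also arrest them.

Disable both connections. Retain the signal peptide, prodomain and first extracellular repeat, EC1. Delete EC2–EC4. Retain EC5, the transmembrane segment and the charged residues immediately following it, then replace the remaining tail with your fluorescent protein. This reporter finds its position by associating sideways with full-length cadherin, and neurons can express it strongly and still migrate.

Support comes from one cell type, and the tail's role is inferred, so validate it. Compare your brightest cells with unlabeled neighbors for departure, speed and direction, using a dominant negative as the disruption control. Confirm colocalization and co-immunoprecipitation with differently tagged full-length cadherin, and counterstain membranes to distinguish surface clusters from vesicles. The reporter cannot serve for rescue or direct tests of tail-dependent regulation.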